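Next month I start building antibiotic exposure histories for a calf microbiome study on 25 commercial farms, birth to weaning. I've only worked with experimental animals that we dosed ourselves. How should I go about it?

I'd collect records prospectively for each calf and verify them, because farm logs often miss treatments. Pilot this on two farms first.

- Interview whoever treats the calves, and photograph drug and feed labels.
- Ask specifically about medicated milk replacer or starter, drugs added to milk or feed during outbreaks, routine doses at birth, waste milk and the dam's treatments, including dry cow therapy. Farmers often don't count these.
- Leave a simple sheet for calf ID, date, product, amount, route and reason, and photograph it weekly.
- With written consent, compare entries against invoices and prescriptions from each farm's veterinarians and a bin for empty containers. Premixes bought from a veterinarian bypass the feed mill and may go unmentioned in interviews.

Build one row per calf per day, keeping confirmed, probable, unknown and no exposure distinct. At every fecal sampling, record diet, illness and time since the last dose, since diarrhea itself shifts the microbiome.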